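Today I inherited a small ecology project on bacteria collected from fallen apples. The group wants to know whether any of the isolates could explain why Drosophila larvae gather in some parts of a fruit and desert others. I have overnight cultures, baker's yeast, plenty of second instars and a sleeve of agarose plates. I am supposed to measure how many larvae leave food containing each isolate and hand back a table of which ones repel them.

Most people would start by spotting each yeast mixture onto those agarose plates, but I could end up with a table of false negatives. The known repellent Erwinia Ecc15 needs nutrient agar beneath it to trigger rapid escape. Apparently its stationary-phase cells have to become active again, and yeast is not enough. I don't know whether my isolates behave likewise, so I will test each on both LB agar and agarose.

I will begin with 100 µL of cells at OD600 200 in PBS per 0.5 g of yeast. Each 100 µL patch gets half an hour on its plate at room temperature before I add at least 40 rinsed larvae. I will score the fraction off the food in darkness through 2.5 hours and add later counts for slow responses, with triplicate plates in three independent runs.

On LB, live Ecc15 should drive larvae away, while clean yeast, heat-killed cells and matched harmless E. coli should hold them. Nutrients will not make every species repellent, so each negative in my table will state the substrate, dose and duration tested.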